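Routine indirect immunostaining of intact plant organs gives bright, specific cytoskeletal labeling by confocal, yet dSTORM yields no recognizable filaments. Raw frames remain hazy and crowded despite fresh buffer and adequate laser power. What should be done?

Reduce the labeling density first. A stain that looks excellent by confocal is often too heavy for dSTORM in intact organs: the cell wall restricts TIRF, so fluorophores above and below focus add haze, and too many are on at once to be fitted individually.

Hold the primary near 1 µg/mL and run the secondary at 0.4, 0.1, 0.04 and 0.02 µg/mL beside your usual stain. In whole roots, the usual 1 to 10 µg/mL can prevent reconstruction, so aim for around 0.04 to 0.1 µg/mL. That range doesn't hold for every lab, antibody or organ, so check it on yours, then titrate the primary if needed. Alternatively, mix labeled with unlabeled secondary, starting at 1:4 and lowering the labeled share as needed. Choose by the raw movie, looking for separate blinks and continuous reconstructed filaments, even if the confocal image looks disappointing. Beaded filaments mean too little label, too few frames or structural damage.

If haze persists, check the following:

- Illumination may reach too much tissue. Hold the organ against the coverslip, image the outer epidermal cortex, and use inclined illumination with a small field.
- Activation may be excessive. Leave 405 nm off and wait for blinking to thin out before recording 30,000 to 50,000 frames.
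- Autofluorescence will show as similar haze in an unstained organ. Use Alexa Fluor 647, avoid chloroplasts, and quench glutaraldehyde with fresh 0.1% borohydride.
- Buffer may penetrate poorly. Soak samples for 10 to 15 minutes before mounting in fresh buffer.

Multi-emitter fitting can rescue moderate crowding. If whole organs remain hazy, use isolated cells or sections, or switch to STED or expansion microscopy.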